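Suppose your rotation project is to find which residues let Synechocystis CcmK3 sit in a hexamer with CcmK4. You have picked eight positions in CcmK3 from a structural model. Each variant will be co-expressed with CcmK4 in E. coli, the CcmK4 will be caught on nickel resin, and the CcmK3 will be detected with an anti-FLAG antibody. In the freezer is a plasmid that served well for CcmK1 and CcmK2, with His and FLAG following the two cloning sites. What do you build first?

You will be tempted to drop your genes into that plasmid, but it tags both C-termini, and for this pair that hides much of the association. Build a parent with His on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3.

Why does it matter? C-terminally tagged CcmK4 runs as several bands, apparently through proteolysis, and you recover less of it when CcmK3 is present. Moving both tags to the N-termini is no cure, because same-end tagging also weakens the partner band. If wild type is already faint, you cannot rank eight mutants below it.

Test the parent beside His-tagged CcmK4 co-expressed with FLAG-tagged CcmK4, which shows you what efficient mixing looks like. Expect mostly CcmK4 on the stained gel and a clear FLAG band weaker than that control. Then make your mutants, and check bait recovery in every lane.

This advice rests on qualitative blots, and the reason for the same-end penalty is unknown. For an untested pair, compare all four combinations of tag positions before choosing a parent.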